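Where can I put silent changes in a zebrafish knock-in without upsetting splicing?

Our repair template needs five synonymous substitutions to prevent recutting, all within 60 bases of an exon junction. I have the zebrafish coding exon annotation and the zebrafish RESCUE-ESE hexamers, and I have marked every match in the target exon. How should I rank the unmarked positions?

Check your markings first, because unmarked positions may hold real enhancers. The zebrafish list is mostly C-rich and A-poor, unlike many verified enhancers, and favours amino acids avoided near zebrafish junctions.

Compare its base composition with coding sequence. Then, across internal exons, regress each amino acid's frequency on distance from the junction. Rank-correlate those slopes with how overrepresented each amino acid's codons are in the hexamers. A credible list correlates negatively.

Fish boundaries resemble mammalian ones, so mark your exon again with human and shared hexamers that pass this test. They remain unproven in fish, so confirm splicing by RT-PCR.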